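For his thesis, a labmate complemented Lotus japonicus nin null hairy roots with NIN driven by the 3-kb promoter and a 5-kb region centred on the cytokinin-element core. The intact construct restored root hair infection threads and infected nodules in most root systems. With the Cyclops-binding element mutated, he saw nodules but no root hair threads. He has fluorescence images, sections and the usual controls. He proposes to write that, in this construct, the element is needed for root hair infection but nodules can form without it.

The enhancer fragment is 5 kb long, so the 472-bp core already has more than 2 kb of native sequence on either side. That is the recommended context for dissecting this promoter, and his direct comparison of intact and mutated constructs is appropriate.

Trouble arises when the enhancer is cut down to around 1 kb. Such a construct still rescues, but supports nodules so marginally that mutating the Cyclops-binding element removes them along with infection threads. The element then appears essential for both processes. His construct has the flanks, rescues both processes well and keeps making nodules after mutation. He has no reason to clone another length.

He can finish the analysis in the ordinary way.

1. He should include only root systems confirmed as transgenic and treat each as one observation, since nodules on the same plant are not independent.
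2. For each construct, he should divide the number of root systems with root hair threads by the number examined, then do the same for any nodules and for infected nodules.
3. He should count total and infected nodules from his images and confirm the assignments with his sections. Total minus infected gives the number that developed without infection.
4. He should present the mutated construct beside the intact one and his controls, with sample sizes and confidence intervals. This lets readers see whether nodulation, although retained, is reduced.
5. He should report the conclusion as proposed, giving the fragment boundaries in his methods.

His words "in this construct" set the right limit. At the native locus, removing the element lowers root hair infection without abolishing it, so the thesis should not extend the claim to absolute necessity. Nor does his work need to establish 5 kb as a minimum, which remains unknown. The interpretation is sound, and he can write it up.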